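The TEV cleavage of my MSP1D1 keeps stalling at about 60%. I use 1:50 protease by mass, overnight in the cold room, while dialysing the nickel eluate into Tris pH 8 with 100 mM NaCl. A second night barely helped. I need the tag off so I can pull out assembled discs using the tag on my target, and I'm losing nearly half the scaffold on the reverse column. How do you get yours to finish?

Add 1 mM fresh DTT and 0.5 mM EDTA, and warm it up. TEV is a cysteine protease, so without reductant, oxidation and leached nickel are probably killing it. Dialyse out most of the imidazole, add fresh TEV at 1:20, and leave it overnight at room temperature.

If it still stalls, MSP self-association may be hiding the site, so dilute to about 1 mg/mL. Compare diluted and undiluted aliquots on a gel, alongside a known substrate to check your TEV stock.

Before the reverse column, dialyse out the EDTA and DTT, then load and wash with 20 mM imidazole and 300 mM NaCl. Cleaved MSP can stick to uncleaved MSP, so a 50 mM cholate wash may recover more. Elute and redigest whatever stays bound.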